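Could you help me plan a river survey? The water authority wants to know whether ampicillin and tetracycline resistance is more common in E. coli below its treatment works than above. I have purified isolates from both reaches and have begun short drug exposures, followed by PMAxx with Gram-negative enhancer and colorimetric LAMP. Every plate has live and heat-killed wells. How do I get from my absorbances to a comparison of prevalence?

Hold off on the comparison, because your ampicillin counts could be far too low. With enhancer present, resistant E. coli exposed to ampicillin can read like heat-killed cells, which could erase a real difference between reaches. Your control wells never meet the drug and cannot warn you.

First, relabel the existing ampicillin negatives as indeterminate.

Next, take a known resistant and a known susceptible strain for each antibiotic. Test them with and without drug under three treatments: undyed, PMAxx only, and PMAxx with 1× enhancer. Include heat-killed and no-template wells. Begin at about 10^7 CFU/mL, with final concentrations of 16 µg/mL ampicillin or 8 µg/mL tetracycline for 30 minutes at 37°C. Use 25 µM dye, allowing 10 minutes in the dark and 10 minutes under light on ice.

Express each absorbance as (sample − blank)/(no-template control − blank). A positive must exceed the no-template mean by more than two standard deviations in those same units. For each drug, select the treatment in which the exposed resistant strain stays close to live cells while the susceptible strain goes negative. That will probably be PMAxx only for ampicillin. Tetracycline will probably need the enhancer, and dropping it there could inflate your resistance estimate.

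Check your choice by qPCR, subtracting the undyed Ct from the dyed Ct. The difference should be live-like for exposed resistant cells and larger for susceptible ones.

Then retest the river isolates with both exposed strains on every plate. If either misbehaves, the plate is indeterminate and needs a corrected repeat and broth microdilution.

Finally, divide resistant isolates by resolved isolates for each reach, giving confidence intervals and the number unresolved. Support for these conditions is limited, and your river may hold resistance mechanisms that behave differently. Treat the prevalences as provisional until you have checked both kinds of call from both reaches by microdilution.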